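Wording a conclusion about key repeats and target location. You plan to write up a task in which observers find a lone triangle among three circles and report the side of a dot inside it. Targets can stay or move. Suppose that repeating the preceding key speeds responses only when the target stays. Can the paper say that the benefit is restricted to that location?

Check earlier trials first. Sparse colour pop-out gives this same appearance, yet older responses help at other locations, I think through position memories losing precision. Shape search perhaps does likewise.

Calculate each observer's switch-minus-repeat benefit at changed locations for lag 1 and lags 2–8 combined. If both group confidence intervals exclude a meaningful effect, keep your wording. Otherwise, drop "restricted", fit fading starting biases over the whole history with distance-graded, complete and no transfer, and report whichever AIC favours.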